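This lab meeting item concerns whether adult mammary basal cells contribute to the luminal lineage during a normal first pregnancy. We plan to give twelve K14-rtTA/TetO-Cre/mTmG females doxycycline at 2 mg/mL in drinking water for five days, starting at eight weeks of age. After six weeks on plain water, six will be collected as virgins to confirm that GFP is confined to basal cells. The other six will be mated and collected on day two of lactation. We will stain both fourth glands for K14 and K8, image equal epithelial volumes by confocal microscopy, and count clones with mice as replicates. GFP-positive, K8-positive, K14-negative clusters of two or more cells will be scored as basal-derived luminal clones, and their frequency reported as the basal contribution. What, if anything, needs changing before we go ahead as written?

What must be true for a green luminal cluster to prove basal origin? Recombination must have happened in a basal cell, so I need to consider how a luminal cell could otherwise turn green.

Could the pulse label luminal cells directly, or doxycycline linger into pregnancy? The virgins test initial specificity, and six weeks is ample clearance after five days of dosing. That interval also makes lasting effects on the gland unlikely, and doxycycline lacks tamoxifen's antiestrogenic action.

Could green myoepithelial processes be mistaken for luminal membranes? They wrap closely around alveoli, but confocal volumes, both keratin stains and the two-cell requirement largely address that.

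Does removing doxycycline guarantee that Cre stays off? It does not, because TetO-Cre can leak, either through residual rtTA activity or independently of it, and mTmG permanently records even brief expression. The virgins reveal leak up to about fifteen weeks of age, but they never experience pregnancy. Its hormones and extensive proliferation could activate the transgene in luminal cells, or transiently activate the K14 promoter there. A cell recombined in midpregnancy could then produce exactly the GFP-positive, K8-positive, K14-negative cluster being scored.

Does anything in the plan exclude that? Requiring two cells does not, since alveolar cells are dividing rapidly, and final keratin staining cannot reveal earlier identity. Rare luminal cells missed in virgins could likewise expand into visible clones. Leak is only a risk here, but it matters because true conversion may be equally rare.

What would I change? I would add about six females of the same genotype that never receive doxycycline, mated at the same age, collected on day two of lactation and scored identically. I would attribute to basal cells only the clone frequency exceeding that background, provided the pulsed virgins show basal-only labeling.

I expect little or no excess, and am fairly confident of that because adult mammary lineages largely maintain themselves. With that group added, I would go ahead.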